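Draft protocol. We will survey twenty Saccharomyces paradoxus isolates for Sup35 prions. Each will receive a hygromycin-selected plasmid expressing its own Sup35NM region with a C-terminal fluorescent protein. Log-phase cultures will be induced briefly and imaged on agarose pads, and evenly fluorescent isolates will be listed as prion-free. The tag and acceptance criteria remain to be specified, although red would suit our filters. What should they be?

Comments. The protein's state is being inferred from a marker that could survive its destruction. Durable markers keep reporting things that are no longer intact. Citrus shoots on infected rootstocks, for example, can test positive for bacterial DNA yet transmit no disease, probably because bacteria keep arriving and PCR counts dead ones too.

Your equivalent would be glowing remnants of the fusion, which would pass for soluble Sup35NM and conceal carriers. In S. cerevisiae, known [PSI+] strains usually look diffuse with Sup35NM-mCherry, probably for this reason, so diffuse signal does not establish [psi-]. In your species this is a suspicion, which a known positive should settle.

1. Use TagRFP-T for red, or otherwise GFP. Both reveal foci in S. cerevisiae.
2. Obtain a positive control in your species, confirming SDS-resistant Sup35 by semi-denaturing agarose electrophoresis.
3. Induce it and a prion-free control beside the isolates, using the same construct.
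4. Leave diffuse isolates undetermined unless that positive shows clear foci.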